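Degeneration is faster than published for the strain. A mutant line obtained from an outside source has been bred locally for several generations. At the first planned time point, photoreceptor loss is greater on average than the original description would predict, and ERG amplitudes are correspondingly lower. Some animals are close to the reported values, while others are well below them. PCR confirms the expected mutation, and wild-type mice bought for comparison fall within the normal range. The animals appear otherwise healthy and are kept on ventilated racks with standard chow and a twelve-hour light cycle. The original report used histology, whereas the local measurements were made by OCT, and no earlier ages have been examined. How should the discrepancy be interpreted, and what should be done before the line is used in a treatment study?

The faster degeneration is probably real, since the ERG agrees with the OCT. The spread between animals points first to uneven light exposure and next to a segregating genetic modifier or second retinal mutation. Purchased wild types exclude neither light nor genetics, because they share neither your colony's background nor its sensitivity to light.

Start by plotting outer nuclear layer thickness against rack position, parentage and sex, and measure illumination inside the cages. Top rows can receive many times more light than bottom rows, which matters greatly in some rhodopsin and phototransduction mutants. Clustering by position suggests light, while clustering by family or large differences between cagemates suggest genetics. To confirm, split litters between usual housing and dim cyclic light of about 5 to 10 lux. If that helps, standardize cage lighting and keep fundus illumination brief.

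Meanwhile, type the breeders and the best and worst animals for Rpe65 Leu450Met, since leucine increases susceptibility to light damage, and for rd8, rd1 and rd10. The rd1 assay misses rd10, so sequence Pde6b exon 13 for c.1678C>T. How often rd10 contaminates outside stock is unknown, but it takes only one extra amplicon, and carrier parents give about one quarter severely affected pups. Check that your PCR distinguishes zygosity, or measure copy number if this is a transgene. A SNP panel will reveal a mixed background. If the cause looks inherited, breed from tested noncarriers, backcross to the published strain or obtain fresh stock, which is often quicker but needs the same genotyping. If a severe subset remains unexplained, sequence the genomes of severe and typical relatives.

Method differences could shift the average but would explain little of the spread. Scan five or six mice spanning the range, then section the same eyes and measure at the published locations. Compare ERGs as a percentage of wild type, because absolute amplitudes transfer poorly between laboratories.

Before treating anything, follow eight to ten mice from several litters, with background-matched controls, from about three weeks of age through your intended endpoint. This separates early loss from faster progression and shows whether your treatment window needs to move. In a slow line, severe thinning or detachment in only some pups at four to six weeks suggests a second mutation. Power the study on the variance you measure, randomize within litter and by baseline OCT, and assess it masked. The line need not match the paper to be usable, provided its course is reproducible in your hands and no second disease allele is driving it.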